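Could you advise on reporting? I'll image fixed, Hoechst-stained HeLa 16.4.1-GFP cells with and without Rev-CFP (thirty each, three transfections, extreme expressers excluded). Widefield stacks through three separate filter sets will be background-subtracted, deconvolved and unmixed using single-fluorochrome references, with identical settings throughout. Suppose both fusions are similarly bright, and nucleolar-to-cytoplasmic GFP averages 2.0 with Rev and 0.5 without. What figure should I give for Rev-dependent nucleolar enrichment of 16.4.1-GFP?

Linear unmixing uses your single-fluorochrome references to measure how much each dye contributes through each filter set, then reassigns the signal pixel by pixel. Those proportions hold wherever the dye accumulates, provided the settings are constant and the images unsaturated.

Rev concentrates in nucleoli and CFP overlaps GFP, so could leftover CFP signal mimic recruitment? To raise the ratio from 0.5 to 2.0, it would have to supply three quarters of the apparent nucleolar GFP after correction. With matched references, the residual should be roughly a few percent of the CFP signal. Your fusions are similarly bright, so even a severalfold local excess of Rev-CFP would fall far short.

Report a fourfold Rev-dependent increase in the nucleolar-to-cytoplasmic ratio of 16.4.1-GFP, from 0.5 to 2.0. Give both ratios, since they show that the protein goes from being depleted in nucleoli to being twice as concentrated there as in the cytoplasm. State that you measured thirty cells per condition, and calculate the uncertainty across the three transfections.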